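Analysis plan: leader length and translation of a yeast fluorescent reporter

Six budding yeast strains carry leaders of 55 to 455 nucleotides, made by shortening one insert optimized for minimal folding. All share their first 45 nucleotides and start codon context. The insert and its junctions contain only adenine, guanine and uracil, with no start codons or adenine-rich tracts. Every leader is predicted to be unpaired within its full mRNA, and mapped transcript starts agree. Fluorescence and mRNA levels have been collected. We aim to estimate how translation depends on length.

The usual analysis regresses protein per mRNA on leader length, and its weakness is that anything accumulating with length gets absorbed into the slope. In leaders designed to avoid pairing, the chief concern is cytosine-rich repressive motifs, which can make length appear much more costly than it is. Changes beside the cap can add a recruitment effect.

Neither applies to these strains. The insert and junctions have no cytosine, so lengthening cannot add such motifs, and the cap-proximal sequence is shared. We will therefore use the usual analysis on the existing constructs.

1. We will subtract autofluorescence and divide by reporter mRNA for each culture.
2. We will scale these values to the mean of the shortest leader.
3. We will regress their logarithms on length, inspect residuals, and report the fold change across the series with a confidence interval.

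A decline of around twofold would be unsurprising, although that expectation derives from a single reporter and will not serve as an acceptance criterion. A shallow slope would suggest that scanning is not rate limiting, without identifying how the ribosome moves.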